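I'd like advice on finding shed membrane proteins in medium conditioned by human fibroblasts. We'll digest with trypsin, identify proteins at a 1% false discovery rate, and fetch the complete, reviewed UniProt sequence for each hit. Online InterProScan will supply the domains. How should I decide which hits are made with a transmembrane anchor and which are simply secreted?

Patchy peptide coverage is the usual worry, but it can't hide an anchor when you analyse each protein's complete sequence.

More relevant is that every query will duplicate a public record. Servers often save effort on duplicates by reusing earlier results, and any gap in those results is passed along unannounced. If you read anchors from your domain report, your whole list would be exposed to such a gap, and the shed proteins you want could be filed as ordinary secreted ones.

Online InterProScan had this problem around 2013: exact UniProt matches could lack transmembrane predictions that appeared once a single residue was changed. Its reused results probably left out licensed programs. Other releases may be fine, but a blank alone doesn't establish solubility.

Run TMHMM and SignalP yourself on the fetched sequences, and check that every accession has a result. Treat a lone N-terminal helix as a possible signal peptide, and shortlist proteins with a helix further along as candidates for shedding.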